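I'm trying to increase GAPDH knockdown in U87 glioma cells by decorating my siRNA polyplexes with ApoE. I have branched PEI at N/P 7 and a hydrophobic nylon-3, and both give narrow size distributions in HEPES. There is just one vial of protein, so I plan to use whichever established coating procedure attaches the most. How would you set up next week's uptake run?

Spend the vial on direct addition. Let the polyplexes form for 30 minutes, then give them 12.5 µg/mL ApoE for one hour at room temperature. The established polysorbate 80 precoat attaches more protein, but it can reduce uptake to background while size and charge still look fine.

Judge success by knockdown and trypan-quenched cytometry, relative to uncoated polyplexes and free siRNA. Look for a minor benefit with PEI and a bigger one with the nylon-3. The supporting evidence is slim, so rely on your own controls.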